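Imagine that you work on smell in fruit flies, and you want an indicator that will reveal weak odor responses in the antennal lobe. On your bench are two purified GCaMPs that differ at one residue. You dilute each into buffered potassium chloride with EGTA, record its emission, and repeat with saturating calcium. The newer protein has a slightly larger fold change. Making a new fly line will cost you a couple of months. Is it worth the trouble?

Most people would compare those fold changes and say no, but the buffer lacks the magnesium found in cytosol. Millimolar magnesium can brighten a calcium-free GCaMP severalfold without moving its maximum, and one residue can greatly change how much. Your near tie could conceal a large gap in either direction. So remeasure both proteins at cytosolic pH with 1 mM free Mg²⁺, allowing for chelation, and rank them by saturated divided by calcium-free fluorescence. We know this for only a few related sensors, so confirm the ranking in fly neurons.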